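Reading a fishing log hastily, I'd take a very long trip for a very long time at sea. It may be two trips. If software recognises a port call only from a position inside the harbour, a silent transmitter erases the stop. What I take from this is that making one clue mandatory loses every real event without it.

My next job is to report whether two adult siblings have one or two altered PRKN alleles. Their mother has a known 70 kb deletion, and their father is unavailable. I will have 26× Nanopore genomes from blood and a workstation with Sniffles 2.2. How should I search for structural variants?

I'll be reading absence from an automated record too, and its omissions won't be random. The mandatory clue for deletions over 50 kb is central depth below roughly two thirds of the flanks. Uneven coverage can erase that clue as silence erases a port call. Finding the maternal deletion could then tempt me to report a carrier while a paternal one goes unlisted.

Defaults can call one deletion and miss a larger one in trans, so I'll write "undetermined" until I've plotted depth across the gene and a few megabases around it. I'll also run `--long-del-coverage 1.5`, require depth and junction support for anything new, and phase it against the maternal allele. Large gains can resist both tuning and realignment, so I'll search the plot for those myself, at about 1.5 or 2 times baseline.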